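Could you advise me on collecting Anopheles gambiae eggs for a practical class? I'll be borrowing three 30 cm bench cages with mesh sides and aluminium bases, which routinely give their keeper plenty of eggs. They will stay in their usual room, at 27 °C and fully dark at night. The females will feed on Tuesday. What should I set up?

A metal base and a dark night do raise the question of whether the females will find your dish. A small collector can be missed when it lies in a wide expanse of something similar. In walk-in cages this species often lays on reflective flooring, probably taking it for water, and there the dish should sit near the shelter under a dim lamp all night.

Your females, though, will never be more than a short hop from the dish, and these same cages already yield well in the same darkness. They need no lamp. On Thursday or Friday, before dusk, give each cage a dish of soaked sponge covered with filter paper. Let the room go dark as usual, and take the papers out in the morning.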